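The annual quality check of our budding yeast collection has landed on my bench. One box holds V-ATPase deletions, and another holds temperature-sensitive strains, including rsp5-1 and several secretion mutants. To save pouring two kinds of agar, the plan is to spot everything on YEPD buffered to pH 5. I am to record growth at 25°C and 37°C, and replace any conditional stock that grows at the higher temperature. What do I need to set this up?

The shared agar is what catches my eye. It was chosen for the V-ATPase strains, but pH 5 buffered YEPD somehow lets rsp5-1 grow at 37°C, as it does glc7-12. Under the proposed rule I would throw away a sound rsp5-1 stock as a revertant. The secretion mutants could respond similarly or stay fully sensitive, so each needs its own comparison.

I need unbuffered YEPD as well as YEPD brought to pH 5 with 50 mM potassium succinate and potassium phosphate. I'll grow the conditional strains at 25°C, spot ten-fold dilutions beside wild type on both media, and leave duplicate sets at 25°C and 37°C for at least three days.

A strain that grows at 37°C only on buffered agar is being suppressed by the medium. I'll record that as a growth phenotype, since it doesn't establish that the protein has regained normal activity. Those stocks stay in the freezer, and I'll investigate for reversion or a mix-up only the ones that also grow at 37°C on unbuffered plates.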